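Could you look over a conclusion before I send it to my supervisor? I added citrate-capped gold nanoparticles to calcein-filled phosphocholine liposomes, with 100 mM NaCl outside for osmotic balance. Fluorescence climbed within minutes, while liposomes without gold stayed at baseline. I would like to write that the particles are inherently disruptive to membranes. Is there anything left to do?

Repeat the assay with sucrose replacing NaCl first. Citrate gold can release dye in saline yet bind and bend these membranes with negligible leakage in low salt. Your baseline shows only that salt alone does nothing, so it cannot exclude a joint effect.

Match both media to the measured internal osmolarity, keeping buffer, pH, liposome batch and particle-to-lipid ratio constant. Give each its own gold-free blank. If only saline supports release, write "salt-dependent leakage". If both do, added salt is not required. Meanwhile, limit your claim to the buffer you tested.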